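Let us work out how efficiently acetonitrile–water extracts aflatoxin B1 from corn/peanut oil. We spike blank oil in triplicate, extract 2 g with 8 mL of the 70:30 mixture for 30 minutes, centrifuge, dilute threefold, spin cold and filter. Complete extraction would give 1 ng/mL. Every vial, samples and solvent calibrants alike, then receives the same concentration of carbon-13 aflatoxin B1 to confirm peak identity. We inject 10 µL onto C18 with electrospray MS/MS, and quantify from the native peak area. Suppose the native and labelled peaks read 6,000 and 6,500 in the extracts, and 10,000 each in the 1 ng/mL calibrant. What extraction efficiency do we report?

From the native peak alone, we would calculate 6,000/10,000, or 60%. That treats a given concentration as producing the same signal in extract and in clean solvent. However, our extract has had little cleanup, and oil components that elute with aflatoxin B1 could change its ionisation.

The labelled peak lets us measure this. We added the carbon-13 compound to every vial at the same concentration after extraction, so it cannot have suffered any extraction loss. Yet it reads 6,500 in the extracts against 10,000 in the calibrant, which means that the extracts give only 65% of the solvent response. Because the labelled and native compounds elute together and ionise alike, the native signal is suppressed by the same 35%. This is large enough to account for most of the apparent loss.

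We therefore quantify from the native-to-labelled ratio. This is 6,000/6,500 = 0.923 in the extracts and 1.00 in the 1 ng/mL calibrant, so the extracts contain about 0.92 ng/mL. We can make this correction for each of the three replicates from the data already collected, and give their mean and spread.

The 60% figure combines recovery with ion suppression, since 0.92 × 0.65 ≈ 0.60. We report an **extraction efficiency of about 92%**, with the 35% signal suppression stated separately.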